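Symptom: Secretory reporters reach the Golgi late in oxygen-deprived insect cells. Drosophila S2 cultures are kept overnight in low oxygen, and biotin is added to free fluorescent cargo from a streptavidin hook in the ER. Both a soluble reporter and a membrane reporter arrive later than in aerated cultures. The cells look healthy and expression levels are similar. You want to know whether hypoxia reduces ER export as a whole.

Repeat the comparison with a different release mechanism and with a cargo that needs none. Both reporters depend on biotin uptake and unhooking, so hypoxia could delay both without affecting export.

Time the Golgi arrival of a cargo fused to self-aggregating mutant FKBP, releasing it with synthetic FKBP ligand in medium at each culture's oxygen level. Also tag the fly's ERGIC-53 homologue at its native locus and compare how fast new puncta brighten, as a proxy for export.

Conclude that export is generally reduced only if all three assays slow. A delay confined to hooked reporters is specific to those cargoes or that assay.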